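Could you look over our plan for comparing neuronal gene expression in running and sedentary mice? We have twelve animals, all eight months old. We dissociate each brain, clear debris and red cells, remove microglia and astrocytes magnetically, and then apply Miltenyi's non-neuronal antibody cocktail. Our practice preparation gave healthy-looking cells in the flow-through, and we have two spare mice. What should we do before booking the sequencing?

Your flow-through forms from whatever escapes labeling, so it may be 90% neurons or better, or carry many endothelial cells or oligodendrocytes. Laboratories get mixed results, so test yours by RT-qPCR, comparing Cldn5, Pecam1 and Olig2 with Map2.

If endothelium remains, add about 10 µL of CD31 MicroBeads alongside the anti-biotin beads. If oligodendrocytes remain, try anti-O4 depletion before the cocktail. Retest using your spare mice.

Measure yield too, since it ranges from tens of thousands of cells to hundreds of thousands or more. Below roughly 100 ng of RNA, use one low-input preparation throughout.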